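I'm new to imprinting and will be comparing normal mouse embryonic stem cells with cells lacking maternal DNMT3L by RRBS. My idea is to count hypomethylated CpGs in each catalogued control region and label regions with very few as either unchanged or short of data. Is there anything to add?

Inspect the gaps and flanks before assigning either label. At some imprinted loci in these cells, about half to nearly all hypomethylated CpGs sit between or just outside the WAMIDEX catalogue's intervals, so counting strictly inside misses them.

Test each CpG genome-wide first, then plot both genotypes across each locus, whichever catalogue you use. Wherever adjoining hits drop from roughly 50% to very low methylation, merge the intervals or move their edges outward to include them. Record each change, and assign your labels from the revised counts.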